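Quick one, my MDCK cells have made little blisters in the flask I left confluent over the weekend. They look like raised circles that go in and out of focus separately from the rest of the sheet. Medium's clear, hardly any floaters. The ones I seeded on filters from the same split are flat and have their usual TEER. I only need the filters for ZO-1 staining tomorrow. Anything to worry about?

Nothing to worry about, those are domes. Confluent MDCK cells pump salt and water from the apical to the basal side, and on plastic the fluid gets trapped and lifts patches of the sheet. It shows that they are polarised and have good tight junctions. On filters the fluid drains through, so they stay flat.

Go ahead with the ZO-1 staining tomorrow. If you want to keep the flask going, split it today or tomorrow, and allow a little longer in trypsin, since overconfluent MDCK cells cling hard.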